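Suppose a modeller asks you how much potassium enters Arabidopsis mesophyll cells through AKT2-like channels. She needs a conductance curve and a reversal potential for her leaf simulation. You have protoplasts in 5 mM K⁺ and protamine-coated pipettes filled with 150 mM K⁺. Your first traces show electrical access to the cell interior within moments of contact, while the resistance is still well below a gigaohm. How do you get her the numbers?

Everything she needs depends on a cell surviving a full voltage series. Most of you would hold near potassium equilibrium, around −80 mV. But when these protoplasts open before a gigaseal forms, that often brings an ever larger inward current and then a dead cell.

So approach with the command at zero, and wait. Usually the current falls to a steady level within ten minutes. Confirm resistance and access with small steps, and come back to zero for 20–30 seconds after every sweep. This is one laboratory's practical experience, so try any more negative hold on pilot cells first.

Yes, the channels are largely open at zero. You therefore skip leak subtraction and close them with positive steps. Give one-second pulses from +120 to −160 mV, each followed by a 30 ms ramp from +70 to −70 mV. After junction correction, the ramp slopes give her conductance curve, and their intersection gives the reversal potential. If that lies well positive of potassium equilibrium, tell her that other ions contribute, or she will miscalculate the potassium flux.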